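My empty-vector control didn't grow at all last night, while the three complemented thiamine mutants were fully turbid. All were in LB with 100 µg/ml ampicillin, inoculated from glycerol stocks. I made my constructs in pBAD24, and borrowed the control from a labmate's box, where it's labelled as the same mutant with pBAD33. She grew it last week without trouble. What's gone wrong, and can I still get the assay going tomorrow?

pBAD33 carries chloramphenicol resistance, whereas pBAD24 carries ampicillin resistance, so the ampicillin almost certainly killed your control. Your labmate's stock is probably fine, and tomorrow is still possible.

The control you want is the same mutant carrying empty pBAD24, since pBAD33 also has a different origin and a lower copy number. If anyone has that strain, start it tonight. Otherwise, transform 10 to 50 ng of uncut pBAD24 into the mutant today and plate on LB with 100 µg/ml ampicillin. If you have no competent cells, grow the plasmid-free mutant to an OD600 of about 0.4 and do a quick calcium chloride or TSS preparation, which is plenty for intact plasmid.

Tomorrow morning, pick three colonies into 2 ml each of warm LB with ampicillin, and they should be usable in four to six hours. Streak your three complemented strains today so that you can start them from colonies in the same way. You can then set up the assay in the afternoon with everything at a similar growth stage.

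If you can't get empty pBAD24 today, grow the borrowed strain tonight in 25 to 34 µg/ml chloramphenicol, with fresh ampicillin starters of your constructs. Wash them and run the assay without antibiotics, so that they all share the same medium. Plasmid loss is usually modest over one run, but treat this as a pilot and repeat it with the matched vector. Should her stock fail in chloramphenicol too, ask for last week's plate and check which tube she used.

Whichever route you take, wash the cells two or three times in thiamine-free medium and start low, around OD600 0.005, with wells containing thiamine to show that every strain can grow. E. coli needs so little thiamine that carryover from LB can make the control look complemented. If it does grow without thiamine, dilute everything 1:100 into fresh thiamine-free medium and score that second passage.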